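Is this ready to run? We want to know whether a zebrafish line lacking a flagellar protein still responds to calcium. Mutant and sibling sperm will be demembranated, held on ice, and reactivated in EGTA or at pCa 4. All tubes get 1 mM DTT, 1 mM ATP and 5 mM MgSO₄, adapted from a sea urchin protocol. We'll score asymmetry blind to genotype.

Notice that all four groups depend on concentrations chosen for another animal. Uniform treatment looks fair, but groups with different tolerances sit at different distances from their best, and the furthest can seem incapable. Some DNA-based sensors go silent at one temperature while still binding their target, so a screen run only there rejects a usable design.

For you, ATP is that setting, and the calcium tubes are the most exposed. Both genotypes will probably lie motionless in them, hiding the very difference you want to measure. Any movement in EGTA would offer false reassurance.

So add a pilot first. As ATP rises, zebrafish sperm beat faster but fewer reactivate, and at pCa 4 as little as 150–200 µM can stop them, for reasons not established. Using sibling sperm, compare 50, 100, 150 and 200 µM with and without calcium, adding 50 µM ADP to make frequencies more consistent. Find the concentration at which most cells beat steadily in calcium, and put all four groups on it.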